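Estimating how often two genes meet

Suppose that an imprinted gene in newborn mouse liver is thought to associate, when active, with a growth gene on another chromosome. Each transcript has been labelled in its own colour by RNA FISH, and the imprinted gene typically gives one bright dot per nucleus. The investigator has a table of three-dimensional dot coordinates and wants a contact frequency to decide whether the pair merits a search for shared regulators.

An RNA signal records where transcripts have accumulated, which need not be where they were made. For some transcripts, most single dots can lie away from both alleles. A frequency calculated from such dots may invent gene contacts or miss real ones, so both transcripts must first be validated in liver.

1. Detect the RNA in undenatured, 3D-preserved cells with a biotinylated probe and tyramide, whose deposit withstands denaturation. Run an RNase control.
2. Repermeabilize, denature, and hybridize a contrasting DNA probe for the corresponding gene.
3. In confocal stacks showing both alleles, calculate the centre-to-centre distance from each dot to the nearer allele, d = √(Δx² + Δy² + Δz²), in micrometres.
4. Report the distribution and the proportion inside a resolution-based cutoff, for example about 1 µm with 0.28 µm z-steps.

Where dots consistently adjoin their genes, let the RNA identify the active alleles and score contacts between their DNA signals. Where many do not, discard that transcript as a tag, since even the nearest allele may not be its source. The original table establishes only proximity between RNAs.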